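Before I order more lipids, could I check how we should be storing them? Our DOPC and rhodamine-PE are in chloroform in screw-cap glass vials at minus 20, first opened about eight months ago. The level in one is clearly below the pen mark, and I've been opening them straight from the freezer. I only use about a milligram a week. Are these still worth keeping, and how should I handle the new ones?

I'd replace the DOPC, since it's cheap and eight months of cold opening will have let in water and oxygen, which hydrolyse and oxidise it. The rhodamine-PE is probably still fine as a trace label for routine imaging, but replace it too for quantitative work or if bilayers have become patchy.

Unless your own use explains the drop, the low vial has lost chloroform and is more concentrated than labelled. Topping up is only reliable if the mark was made after the last withdrawal. If it's the rhodamine-PE, measure a dilution in methanol at about 560 nm and use the supplier's extinction coefficient. To check either for breakdown, run silica TLC in 65:25:4 chloroform, methanol and water beside fresh lipid, staining with iodine. Extra spots or streaking mean it should go, although a clean plate won't exclude mild oxidation.

At a milligram a week, 25 mg of DOPC lasts about six months, so buy that size, or several small sealed ampoules. Get it in chloroform, because the powder absorbs water and is awkward to weigh. A milligram of rhodamine-PE is plenty.

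When you open an ampoule, divide it in the fume hood into 1 to 2 mg portions in small glass vials with PTFE-lined caps. Use a glass syringe, since chloroform leaches material from plastic. Flush with argon or nitrogen, cap tightly and store upright in the dark at minus 20, aiming to finish them within about six months. Write the mass on each vial, so that evaporation won't matter if you use the whole portion. If you'd rather keep one stock vial, flush it and mark the level after every use, and replace it after about three months.

The habit to change today is opening them cold. Give each vial 20 to 30 minutes to reach room temperature first, so that moisture doesn't condense inside.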